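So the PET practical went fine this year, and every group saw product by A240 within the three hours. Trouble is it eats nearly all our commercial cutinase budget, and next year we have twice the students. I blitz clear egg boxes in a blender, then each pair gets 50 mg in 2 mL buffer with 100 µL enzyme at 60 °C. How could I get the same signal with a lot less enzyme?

I'd grind the PET finer, then cut the enzyme. Cutinase works only on the surface, and blender flakes offer so little that much of your 100 µL probably has nothing to act on.

Use the flat lids, since the stretched cups tend to digest more slowly. Snip them up, chill them with dry ice and grind in short bursts in a vented coffee grinder. Keep what passes a 300 to 500 µm sieve, or a tea strainer.

Before term, compare flakes and powder with 100, 50, 25 and 10 µL of enzyme, reading hourly. Pick the lowest dose that gives an A240 about 0.3 above the blank. I'd expect 25 µL to be a realistic target, which would halve your bill even with twice the students.

If you need more savings, put the 50 mg in 1 mL and use semimicro UV cuvettes, which gives about the same signal from half the enzyme. If students currently dilute before reading, just dilute less. If your cutinase is the Humicola enzyme, try 70 °C in phosphate at pH 8, where it usually works considerably faster.

Have students spin out the powder before reading, because fines scatter UV light, and run controls with enzyme alone and PET alone. Hand out the enzyme freshly diluted in single portions so nobody can overpipette the stock.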